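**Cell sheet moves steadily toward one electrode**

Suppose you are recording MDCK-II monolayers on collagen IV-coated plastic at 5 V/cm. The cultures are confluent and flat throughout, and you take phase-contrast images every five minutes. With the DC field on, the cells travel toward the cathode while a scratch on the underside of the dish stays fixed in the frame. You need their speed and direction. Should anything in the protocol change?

**Explanation:** This is electrotaxis, the normal response of these sheets to a DC field.

Interpretation becomes difficult when the volume of fluid-filled domes is used to infer transport. MDCK-II domes deflate while the sheet around them migrates, but inflate where a PI3K inhibitor stalls it. Your cultures are flat, with no lumen to measure, and movement is the quantity you want. Inhibiting it would remove your signal.

**Action:** Analyze the drug-free recordings in the usual way.

1. Obtain displacements between consecutive frames by cell tracking or particle image velocimetry.
2. Convert pixels to micrometers and divide by the frame interval. For five-minute frames, multiplying the distance by 12 gives speed in µm/h.
3. Calculate the cosine of the angle between each displacement and the direction of the cathode, then average. A value of 1 means straight toward the cathode, 0 means no net bias along the field, and −1 means straight toward the anode.

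Keep the protocol as it is, and report speed and mean cosine for each monolayer.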